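Can a measuring reagent change the answer? To follow metal export, microbiologists load bacteria with an isotope and then add unlabelled metal. Too much can slow the isotope's departure, possibly by inhibiting the cells or diluting the tracer inside them.

Likewise, antibody used to mark secretion from living endothelial cells traps the emerging cargo. Combined with an actin drug, it makes granules fuse with one another far more often, probably by stalling membrane recovery. Both reagents take part in the event they should only reveal.

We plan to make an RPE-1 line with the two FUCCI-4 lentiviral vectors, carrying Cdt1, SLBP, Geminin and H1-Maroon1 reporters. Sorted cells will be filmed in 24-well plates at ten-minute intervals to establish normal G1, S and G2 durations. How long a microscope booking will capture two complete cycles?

The booking rests on timing cells whose chromatin permanently holds a probe. A probe in working machinery can reset the pace of every sample alike. Here the histone fusion stands where the added metal or antibody stood, and cycling replaces export or secretion.

Limited evidence indicates that stable H1-Maroon1 can slow U2OS proliferation. In RPE-1 this is only a suspicion, but a longer booking could merely accommodate an artificially long cycle. Whereas the unlabelled metal needs titrating, this probe can be omitted.

1. Delete H1-Maroon1 before packaging. The remaining reporters distinguish G1, S and G2.
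2. Add separate resistance markers, and set selection doses from RPE-1 kill curves.
3. Do not sort Geminin-low cells brightest for Cdt1 and SLBP as G1, since they may be quiescent or senescent. Locate them by low Ki67 and high p21 in a parallel culture.
4. Confirm that growth matches the parent's, time a pilot, and book about three cycle lengths, since most cells start mid-cycle.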